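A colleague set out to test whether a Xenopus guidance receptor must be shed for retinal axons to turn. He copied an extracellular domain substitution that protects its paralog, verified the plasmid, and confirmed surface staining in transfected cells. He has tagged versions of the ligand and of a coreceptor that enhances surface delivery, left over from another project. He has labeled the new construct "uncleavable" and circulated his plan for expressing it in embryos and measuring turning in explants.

The label is premature, because surface staining demonstrates neither cleavage resistance nor normal regulation. Drosophila shows how both can fail. Frazzled's fibronectin domains protect Robo1, yet in cultured cells they leave Robo3 processing intact and abolish detectable binding to its surface-promoting partner, RPTP69d. This is narrow evidence, but a similar failure here could weaken turning for reasons unrelated to shedding.

He should map the frog receptor's cleavage region directly, by tagging each end and comparing deglycosylated fragments from cells and medium with defined truncations. He should then screen several small mutations in that region alongside his chimera and similarly expressed wild type.

A usable construct must release less ectodomain and show a clearly reduced ratio of tail fragment to tail fragment plus uncut receptor. It must also co-immunoprecipitate the coreceptor as well as the ligand. Finally, coexpressing the coreceptor must increase its surface-to-total ratio normally, measured as biotinylated protein over input.

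Embryo work should wait for those results and include a cleavage blot from retinal tissue. Without them, a turning defect cannot be credited to blocked shedding.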